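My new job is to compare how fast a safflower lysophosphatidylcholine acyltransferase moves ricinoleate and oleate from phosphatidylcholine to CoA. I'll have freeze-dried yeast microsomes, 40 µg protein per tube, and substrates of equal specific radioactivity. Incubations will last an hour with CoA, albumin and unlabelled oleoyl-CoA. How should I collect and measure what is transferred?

Unequal labelling would be most people's concern, but the specific radioactivities match.

More troubling is the interval between a product's appearance and its collection. Left with reactive companions, a substance dwindles and its successors accumulate. Sole semen loses motility within minutes if left undiluted, probably because the urine collected with it activates the sperm prematurely.

My acyl-CoAs will be mixed with yeast thioesterases from the moment they form. Collecting just the intact esters would understate transfer, especially for the more vulnerable one, and could reverse my comparison.

That one is known to be ricinoleoyl-CoA, which these microsomes cleave some five times faster than oleoyl-CoA. Albumin guards only the oleoyl ester, and despite the unlabelled pool almost all released ricinoleate finishes as free acid. I'll therefore extract with acetic acid and chloroform/methanol and keep everything. Free acids come from the chloroform, and acyl-CoA from the washed aqueous phase and denatured albumin. For each chain, transfer is their summed counts, minus the empty-vector control, divided by specific radioactivity. Parallel tubes get enough DTNB to scavenge all free CoA and other thiols, which should leave only traces unless a phospholipase is responsible.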